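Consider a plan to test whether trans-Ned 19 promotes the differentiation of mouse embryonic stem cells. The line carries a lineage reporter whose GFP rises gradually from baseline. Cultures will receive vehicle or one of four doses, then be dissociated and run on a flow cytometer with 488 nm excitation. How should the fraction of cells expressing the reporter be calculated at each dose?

Write a cell's measured signal as S = B + G, where B is background and G comes from GFP. The cell is scored positive when S exceeds a cutoff c.

For a negative cell, G = 0. The false-positive rate at dose d is therefore P(B > c | d). Choosing c as the 99th percentile of vehicle-treated negatives fixes that rate at 1% for vehicle. It stays there at other doses only if the background's upper tail stays put.

In mouse CD4+ T cells, trans-Ned 19 increases B even without UV excitation, and stem cells could conceivably do the same. Should their tail move upward, the positive fraction would rise with no new GFP.

Parental cells without the reporter reveal B directly. Differentiate and acquire them like the reporter line, with vehicle or the highest dose, and compare them against c.

In principle, a shift can be accommodated by defining c(d) as the 99th percentile of parental cells given dose d, then counting reporter cells at that dose with S > c(d). Use c(d) at all four doses if the parental cells shift, and retain c if they match.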